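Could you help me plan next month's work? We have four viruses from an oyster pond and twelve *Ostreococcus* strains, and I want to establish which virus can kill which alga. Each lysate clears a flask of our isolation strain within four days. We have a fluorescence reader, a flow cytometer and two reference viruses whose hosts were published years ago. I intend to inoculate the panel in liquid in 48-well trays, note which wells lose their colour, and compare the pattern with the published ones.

The most important change is to challenge every strain in soft agarose as well as in liquid. A well can stay green although the same virus clears that alga on a plate. For poorly susceptible strains, you could overlook roughly half of the plate positives. The opposite happens occasionally, so you need both. Your isolation strain is unlikely to warn you, because very susceptible hosts tend to lyse in either setting.

1. Split each exponentially growing starter between the two assays. Use one lysate batch per virus, with identical light and temperature.
2. Include both reference viruses. Their old scores may no longer hold, whether through evolution or differences in procedure.
3. Set cells in medium containing 0.15% agarose and spot 3 µl of each lysate twice. Seven days later, grade the clearing as strong, small or turbid, or absent.
4. Start wells at about 10^6 cells and 10^7 particles per ml, beside uninfected controls. Track the ratio of infected to control fluorescence for about fifteen days, watching for late declines and regrowth.
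5. Count particles in all cultures and compute ln(final concentration / initial concentration), because viruses can multiply without obvious lysis. Verify increases by titrating on the isolation strain against a cell-free control.
6. Retest conflicting pairs with serial dilutions. Neat lysate might clear a patch without replicating, while separate plaques at high dilution point to propagation.
7. Present three results for each pair: plate lysis, liquid lysis and virus production. Describe persistent conflicts as assay-dependent, and pairs negative in both assays as showing no detected lysis.

If a strain will not grow in agarose, try several doses in liquid and confine your claim to liquid.

Nobody has settled why the formats differ. Growth conditions, dose and the ease of seeing local clearing could all contribute. The size of the gap is also uncertain, so let your paired results establish it and apply no correction factor.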